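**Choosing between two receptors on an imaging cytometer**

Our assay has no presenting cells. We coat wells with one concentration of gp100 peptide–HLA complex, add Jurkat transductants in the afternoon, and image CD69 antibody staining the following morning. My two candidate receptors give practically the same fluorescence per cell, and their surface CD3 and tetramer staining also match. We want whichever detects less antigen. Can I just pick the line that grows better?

Before choosing, repeat the assay with about 4 hours of stimulation. Your camera measures accumulated CD69, just as a flow cytometer would. Whether antigen sits on plastic or on a cell, the stronger line levels off while the weaker one keeps gaining. By morning, even a roughly tenfold sensitivity difference can be invisible.

Coat a dilution series of the complex in triplicate, add both lines together, and stop them together. Include wells without antigen, receptor-negative cells, and anti-CD3 wells stopped at that same early time. The anti-CD3 responses need to match before you attribute anything to the receptors. Record brightness per live cell as well as the fraction positive.

Then choose a response on the rising part of both curves. Divide the coating concentration the weaker line needs to reach it by the concentration the stronger line needs.

Four hours rests on limited evidence, so check your format at 2, 4, 6 and 20 hours. Use a point where the better responder has cleared background and is still climbing.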